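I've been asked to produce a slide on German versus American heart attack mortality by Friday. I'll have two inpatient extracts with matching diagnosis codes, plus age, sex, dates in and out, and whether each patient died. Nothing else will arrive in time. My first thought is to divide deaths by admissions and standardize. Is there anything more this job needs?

Plain division would flatter the U.S., whose inpatient files lack emergency department deaths before admission. Germany counts those. I can't add them without emergency records, so I'll remove same-day stays from both extracts and calculate (deaths − same-day deaths)/(cases − same-day cases).

That costs over a quarter of heart attack deaths where recording is complete, so I mustn't present these rates as total mortality. The gap should narrow, with most of it remaining. My slide will show the standardized ratio both ways, with no claim about whose care is better.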